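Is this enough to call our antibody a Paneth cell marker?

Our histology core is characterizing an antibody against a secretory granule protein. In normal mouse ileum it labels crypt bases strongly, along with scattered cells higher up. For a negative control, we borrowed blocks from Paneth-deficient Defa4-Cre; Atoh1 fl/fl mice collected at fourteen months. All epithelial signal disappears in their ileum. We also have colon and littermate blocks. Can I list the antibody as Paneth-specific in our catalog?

Best answer: Not yet, because your negative control probably lacks several cell types. Although Defa4-Cre nominally targets Paneth cells, older mice of this cross lose secretory cells broadly in the small intestine. An antibody that also binds goblet or enteroendocrine cells could go equally blank, and those may be your scattered cells.

1. Write down what the driver targets, then what needs Atoh1. The second list includes Paneth, goblet and enteroendocrine cells, and it sets the possible extent of the loss.

2. Work out what each block should contain. At fourteen months, expect mostly enterocytes in the ileum. The colon should keep its colonocytes and its goblet, enteroendocrine and tuft cells, with no Paneth cells, as is normal.

3. Leave ileal tuft cells as an open question, since they can develop there without Atoh1.

4. Stain serial sections for lysozyme, MUC2, chromogranin A and DCLK1. Obtain mutants aged 6–10 weeks too, and count cells per crypt-villus unit at both ages against age-matched controls. Each mouse's colon is a positive control for the last three stains. Use control ileum for lysozyme.

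5. Retest your antibody on young mutants shown to lack only Paneth cells. Any surviving signal needs another explanation, so co-stain with the lineage markers to identify it. Corroborate the result in an independent model, such as Cre-activated diphtheria toxin A ablation, which kills recombined cells and should leave no mutant clones.

Changing to validated young tissue matters most. The late loss may reflect mutant stem cells gradually taking over crypts, but that is untested. The evidence for the loss itself is limited, qualitative and from mice with excess TNF, so let your own stains establish its timing and completeness. Don't assume that other Cre crosses in your archive behave this way.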